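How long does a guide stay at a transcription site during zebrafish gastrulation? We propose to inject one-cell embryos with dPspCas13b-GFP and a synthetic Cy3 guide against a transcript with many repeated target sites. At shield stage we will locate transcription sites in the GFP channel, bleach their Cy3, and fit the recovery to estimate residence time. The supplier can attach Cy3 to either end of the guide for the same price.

Work backward from the fit. Residence time comes from recovery at a site, and finding that site requires guides that bring GFP to the RNA. Cy3 on the 3′ end, the direct repeat, abolishes this labeling, leaving no site to bleach. Synthetic guides with Cy3, 2′-O-methyl 3′-phosphorothioate or both on the 5′ spacer end label with better signal-to-noise than unmodified transcribed guides. The two equally priced orders are therefore not interchangeable. Order Cy3 on the 5′ spacer end, leave the repeat native, and bleach sites identified by GFP.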